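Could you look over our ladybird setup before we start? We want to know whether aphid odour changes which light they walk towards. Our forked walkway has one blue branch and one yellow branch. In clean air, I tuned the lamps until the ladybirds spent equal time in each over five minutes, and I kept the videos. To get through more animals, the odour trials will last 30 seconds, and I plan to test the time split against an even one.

Recalibrate at 30 seconds, because a five-minute match holds only for five minutes. If ladybirds linger under one colour, your tuning probably dimmed it until most went the other way first. A short trial would catch that early lead, and you might credit it to the odour. I don't know whether this pair behaves that way in ladybirds, so begin with the videos.

1. Score first entries, and chart the proportion in each branch every second. Look for curves that part and then cross.
2. Show each colour alone and compare the proportions leaving after entry. A gap is a warning.
3. Run 30-second trials at several brightness ratios. Fit (blue time − yellow time)/(blue time + yellow time) against log ratio, and use the zero crossing.
4. Set a tolerance, then check that the confidence interval from unused ladybirds fits inside it. Inspect their first choices and time course too.
5. If first choices remain uneven, more tuning will probably just move the bias. Swap a colour, or compare odour trials with clean-air controls given identical light exposure.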